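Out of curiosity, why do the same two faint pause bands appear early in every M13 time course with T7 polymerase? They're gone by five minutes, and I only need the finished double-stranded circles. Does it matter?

No, it doesn't matter for your purpose. Faint bands that appear early and then disappear are normal intermediates, and their disappearance means the polymerase has got past those sites.

They are most likely caused by hairpins in the single-stranded template. M13 has several stable ones, particularly in the intergenic region containing the replication origins and packaging signal. Because every molecule starts from the same primer, the polymerase meets each obstacle at the same distance, and products of those lengths briefly accumulate. That is why you see the same two bands every time.

Carry on with your current conditions, and harvest once the full-length product has stopped increasing, perhaps at ten minutes to leave a margin. Then stop with EDTA or clean up promptly, since native T7 polymerase has a strong proofreading exonuclease that can chew back the new strand if the dNTPs run low. The finished circles will still contain a nick, so if you need them covalently closed, use a 5′-phosphorylated primer and add ligase and ATP.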